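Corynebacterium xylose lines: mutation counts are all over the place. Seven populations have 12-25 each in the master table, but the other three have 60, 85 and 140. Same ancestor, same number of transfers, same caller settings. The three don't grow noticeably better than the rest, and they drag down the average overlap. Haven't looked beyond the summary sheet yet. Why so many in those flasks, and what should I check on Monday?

Those three have most likely become mutators. That is common in evolution experiments, and because most of the extra mutations are passengers, you get long lists and low overlap without better growth. The spread from 60 to 140 could simply reflect when each mutator arose.

On Monday, open the individual calls and look for mutations in repair genes. Start with nucS (also called endoMS), since Corynebacterium uses it for mismatch repair in place of MutS and MutL, then check mutT, mutY, mutM and the polymerase and proofreading genes. Include deletions and insertion sequences, which may be missing from the master table. Next, compare mutation spectra with the other seven. Losing NucS gives mostly transitions, while losing MutY or MutM gives G:C to T:A changes. A repair mutation plus a skewed spectrum, with many calls at high frequency across the genome, would be convincing.

The next possibility is bad calls, since identical settings don't guarantee comparable libraries. Check depth, mapping rate and whether the three shared a preparation batch. If the extras sit near your cutoff, on one strand or in repeats, filter all ten more strictly or remake those libraries. Also make sure the sheet counts unique mutations, rather than the same one in several samples.

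Contamination is less likely, but would show up as many unmapped reads or dense clusters of mostly synonymous variants in conserved genes. Classify the reads and streak the stocks, then resequence from a clean stock if needed.

If the sequence evidence is ambiguous, run a rifampicin fluctuation test on a couple of clones from each, alongside the ancestor and a normal line, with about 12 to 20 small cultures apiece. Mutators usually show a rate at least tenfold higher.

Keep confirmed mutators in the study, but report overlap with and without them. Also check whether they hit the genes that recur in the other seven, because they may be adapting by exactly the same route.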